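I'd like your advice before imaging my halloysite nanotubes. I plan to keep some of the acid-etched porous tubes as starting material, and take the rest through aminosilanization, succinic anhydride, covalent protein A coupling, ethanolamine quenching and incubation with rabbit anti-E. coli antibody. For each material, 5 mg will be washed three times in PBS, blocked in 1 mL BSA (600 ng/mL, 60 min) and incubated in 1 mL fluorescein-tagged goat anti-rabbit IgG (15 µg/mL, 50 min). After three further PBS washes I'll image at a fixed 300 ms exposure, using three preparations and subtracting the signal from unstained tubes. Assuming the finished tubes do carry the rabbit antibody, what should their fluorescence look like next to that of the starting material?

Let's imagine that both materials glow, although our preparations agree and the unstained tubes are dark. Subtracting unstained tubes removes autofluorescence, but it cannot reveal labelled antibody sticking directly to clay. That takes us back to the blocking step.

We are supplying only 0.6 µg of BSA to 5 mg of tubes. At a rough 50 to 200 m²/g, we have 0.25 to 1 m² of surface, needing hundreds of micrograms of protein to cover it. Even if only a tenth is accessible, we block a few percent at most. We then add 15 µg of fluorescent IgG, 25 times the mass of the blocker. Bare etched clay has room for all of it, and PBS washes remove adsorbed protein poorly. The finished tubes bind it specifically, but they draw on the same limited supply.

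So we should expect substantial fluorescence from both materials, with the starting tubes possibly as bright as the finished ones or brighter. Poor contrast would not mean that coupling failed. We should block with about 10 to 30 mg/mL BSA, keep BSA in the staining solution, wash with 0.05% Tween 20, and include protein A tubes lacking rabbit antibody. The finished tubes should then stand out clearly.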